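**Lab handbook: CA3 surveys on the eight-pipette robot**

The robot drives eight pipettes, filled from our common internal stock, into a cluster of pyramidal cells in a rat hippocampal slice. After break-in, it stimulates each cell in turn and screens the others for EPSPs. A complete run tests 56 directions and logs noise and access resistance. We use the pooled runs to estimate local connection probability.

Taking hits per tested direction as connectivity overlooks that pressurised pipettes spill ATP and GTP, which may silence synapses despite clean recordings.

1. Interleave standard and ATP/GTP-free internals in separate, matched slices, because evidence for masking remains limited. Change all eight pipettes, since any can spill.
2. Minimise pressure and repeated approaches to reduce spill, and monitor rundown because nucleotides support the cell.
3. Test roughly 500 directions per solution to distinguish 1% from 4%.
4. Compare rates, allowing for clustering by animal. A clear rise without nucleotides indicates masking.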